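Can a test be too easy to pass? Biochemists judge a protein's attachment to membrane patches called rafts by whether it resists detergent. In the cold, even loosely attached protein holds on. Moderate warmth is needed to separate weak attachment from normal.

Similarly, mice with a less sensitive appetite receptor cut their eating normally when given a large dose of its activator. Their defect emerges near the lowest dose that works in normal littermates. Favourable conditions let the impaired match the healthy.

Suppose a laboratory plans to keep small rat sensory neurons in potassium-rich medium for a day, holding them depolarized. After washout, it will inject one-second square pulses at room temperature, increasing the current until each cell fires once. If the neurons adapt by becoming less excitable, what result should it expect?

A sudden pulse favours firing much as cold favours attachment, so adapted cells may look unchanged. Unlike the drug dose, though, this stimulus is already minimal. Its advantage is probably speed: it opens sodium channels before they can inactivate. The harder test is therefore a slower one.

Gradually rising currents, easily dismissed because they inactivate those channels, reveal adaptation in mouse and human neurons that square pulses often miss. To learn whether rats follow suit, give every cell both one-second ramps and square pulses. Record failure on ramps as a finding, and carry the pulses to four times the first effective current, looking for cells that still fire only once.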